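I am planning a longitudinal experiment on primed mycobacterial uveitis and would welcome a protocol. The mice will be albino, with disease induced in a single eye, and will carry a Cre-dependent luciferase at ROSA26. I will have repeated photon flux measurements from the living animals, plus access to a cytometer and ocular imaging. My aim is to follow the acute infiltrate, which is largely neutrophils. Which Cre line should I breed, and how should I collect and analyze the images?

Breed LysM-Cre, also called Lyz2-Cre. Matching the driver to the dominant cell would lead you to S100A8-Cre, but in this model it gives no reliable acute difference between the eyes of live mice. You could use a whole cohort and miss the inflammation. Light from exposed skin might hide the eye, or activated neutrophils might impair luciferase. Neither explanation is established, and the choice is the same under both.

1. Keep the second eye of every mouse uninjected. Add a primed sham group receiving 1 µl of intravitreal PBS, since two eyes can differ without uveitis.
2. Record a baseline, then image on day 2, on day 7 and weekly thereafter.
3. At each session, wait ten minutes after injecting luciferin, then collect three or four exposures lasting three minutes apiece.
4. Measure flux over both eyes and over head fur. Calculate (injected eye / fur) − (fellow eye / fur), and compare it with baseline and sham values. Background will be high and variable. This correction is serviceable, although it has not been shown to beat others, and it will not make S100A8-Cre usable.
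5. Expect a modest difference that is greatest near day 2 and gone by roughly five weeks. Mild uveitis outlasts it, so do not score its disappearance as recovery.
6. Determine the neutrophil fraction by Ly6G flow cytometry in separate animals. LysM-Cre marks myeloid cells broadly, and its light is not calibrated to cell numbers.

If you have a strong reason to retain S100A8-Cre, first image several induced and sham mice at baseline and day 2, verifying disease by optical coherence tomography. Require consistent normalized contrast beyond both baseline and sham differences, as one or two bright eyes are insufficient. That tests detection without revealing why a line fails. Otherwise, set up the LysM-Cre cross now.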